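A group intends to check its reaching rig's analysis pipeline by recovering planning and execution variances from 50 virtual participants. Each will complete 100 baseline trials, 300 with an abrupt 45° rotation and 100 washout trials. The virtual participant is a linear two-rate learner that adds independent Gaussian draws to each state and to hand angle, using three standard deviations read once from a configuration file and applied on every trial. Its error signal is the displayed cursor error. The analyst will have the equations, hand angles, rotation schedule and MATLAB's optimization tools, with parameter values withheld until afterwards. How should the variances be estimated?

Planning noise enters the hidden states and persists according to their retention factors, whereas execution noise enters the hand angle directly. Because the learner corrects the displayed error, execution noise also influences later trials. Fitting a mean learning curve and dividing its residuals into persistent and transient parts could therefore fit well while misassigning variance. Here, though, the cursor error can be reconstructed exactly from hand angle and rotation. Treating it as a known input to the next update accounts for that feedback.

A convincing fit could also return misleading variances if the simulator's noise differed from the estimator's, for example by growing with error size after the 45° step or changing during washout. The description rules that out. The draws are independent and Gaussian, and the same three standard deviations apply throughout. With linear dynamics and known equations, a Kalman filter gives the exact likelihood. Whether people behave this way is a separate matter from recovering the simulator's parameters.

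The remaining risk is that fast and slow planning noise trade off in the fit, since only the sum of the states reaches the hand. Distinct retention factors give them different temporal signatures, and the rotation and washout help determine those factors, but 500 trials from one participant may separate them only loosely. All 50 participants share the configured standard deviations, however, so 25,000 trials inform the same three values.

Estimate the variances by maximum likelihood with a two-state Kalman filter. Use the reconstructed cursor error as the input, a diagonal process covariance for the two planning variances, and execution variance as the observation noise. Restart the filter for each participant as the equations specify, sum the Gaussian log likelihoods of the one-step prediction errors, and minimize the negative total with fmincon. Fit the three shared log variances together with the retention and learning rates, defining the slow state as the one with greater retention, and then compare with the withheld values.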